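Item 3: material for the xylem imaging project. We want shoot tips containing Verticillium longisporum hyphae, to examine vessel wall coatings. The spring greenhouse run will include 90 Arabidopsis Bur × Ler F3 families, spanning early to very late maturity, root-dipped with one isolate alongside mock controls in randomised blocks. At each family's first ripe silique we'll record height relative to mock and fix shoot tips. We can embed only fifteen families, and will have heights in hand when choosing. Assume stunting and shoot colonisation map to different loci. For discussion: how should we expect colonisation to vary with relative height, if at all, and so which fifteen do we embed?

The fungus enters through the dipped roots, reaches the xylem, and may stay low in the plant for some time. To appear in a section it must then travel up the inflorescence stem, a spread that tends to accompany flowering and maturation. Stunting needs no such journey, because infection of the roots and hypocotyl can alter growth through host signalling. A very short plant can have a clean tip.

Do separate loci make height uninformative, then? They remove one reason to expect a correlation, but both traits also unfold on the host's developmental schedule, and these families differ greatly in that schedule.

What happens in an early family? It bolts soon after inoculation, opening the shoot to the fungus while completing much of its elongation before disease can restrain it. It could be well colonised and nearly as tall as its mock. A late family spends weeks as an infected rosette, accumulating damage before its stem extends, while prolonged vegetative growth may help keep the fungus confined. It could be badly stunted with little in the tip. Dividing by mock height corrects for inherent stature, but leaves this difference in exposure intact.

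Could harvesting at first ripe silique reverse the pattern? Late families do get more days of infection, which could favour colonisation. However, most of those extra days pass before the sampled stem exists, so they have a clearer route to reducing height than to filling tips. Greenhouse position and isolate differences are unlikely explanations, given the blocks and single isolate.

I would therefore expect colonisation to rise with relative height, probably loosely, with maturity linking the two. The remaining danger is that some tall plants simply escaped infection, and fixed tissue cannot be cultured to find out.

Provisionally choose the fifteen least stunted families, favouring early maturity among them. At harvest, plate a surface-sterilised stem segment from just below each fixed tip. Embed those choices that yield Verticillium, and replace any negatives with the families giving the most consistent outgrowth, whatever their height.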